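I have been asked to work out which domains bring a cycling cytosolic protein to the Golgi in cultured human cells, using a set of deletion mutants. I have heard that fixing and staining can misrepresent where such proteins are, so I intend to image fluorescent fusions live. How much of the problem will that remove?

A quick stain could make me dismiss a necessary domain, since a mutant missing roughly four-fifths of its Golgi share can look normal. It could also erase real targeting. Staying live removes those processing distortions entirely.

I'll divide background-subtracted Golgi fluorescence by whole-cell fluorescence and compare with wild type at matched, near-endogenous expression. Cytosol still overlaps the Golgi, so I need free fluorescent protein as a baseline, and a low score won't prove zero binding. Labs' results differ, so I'll check any fixed images against live ones. My calls will rest on the live share.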